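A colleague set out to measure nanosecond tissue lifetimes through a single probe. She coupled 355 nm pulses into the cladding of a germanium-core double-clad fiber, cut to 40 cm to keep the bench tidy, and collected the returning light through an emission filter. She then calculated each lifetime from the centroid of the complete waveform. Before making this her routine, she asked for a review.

Use about 1.6 m of fiber and analyze only the later pulse. The fiber's own fluorescence passes the emission filter and pulls the centroid earlier, shortening the lifetime. It comes mainly from the launch end as a burst, while tissue light is delayed about 10 ns per meter. At 40 cm they overlap, but 1.6 m puts them 16 ns apart. Open a time gate in the valley between them and keep five to seven lifetimes. Support for this comes from one system, so verify that a saline blank is flat within the gate.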